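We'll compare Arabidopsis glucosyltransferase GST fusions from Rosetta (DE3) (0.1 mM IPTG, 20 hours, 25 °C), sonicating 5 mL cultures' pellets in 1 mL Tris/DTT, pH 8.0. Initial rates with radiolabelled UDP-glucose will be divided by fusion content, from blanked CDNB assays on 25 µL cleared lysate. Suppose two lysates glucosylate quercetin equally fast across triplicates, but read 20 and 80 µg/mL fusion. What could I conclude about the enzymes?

The enzyme in the 20 µg/mL lysate has about four times the specific activity towards quercetin under your assay conditions, since it achieves the same rate with a quarter as much fusion protein.

E. coli does have its own glutathione transferase activity, which a reagent blank would not remove, but it is weak towards CDNB compared with an overexpressed GST tag. For a 5 mL culture lysed in 1 mL, a rough estimate is the equivalent of a few µg/mL of fusion or less. Both lysates come from the same host treated identically, so they should share that background. Subtracting an illustrative 3 µg/mL from each gives 17 and 77, moving the ratio from 4 to about 4.5, which slightly widens the gap and leaves the conclusion intact.

You can report an approximately fourfold difference at the substrate concentrations used. Whether it reflects faster turnover or a lower Km would take a substrate series to establish.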